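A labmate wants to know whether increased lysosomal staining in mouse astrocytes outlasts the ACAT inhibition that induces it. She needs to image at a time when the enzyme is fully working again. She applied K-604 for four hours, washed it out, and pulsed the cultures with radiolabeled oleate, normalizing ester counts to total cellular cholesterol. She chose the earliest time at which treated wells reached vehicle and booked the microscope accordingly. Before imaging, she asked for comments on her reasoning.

Choose the imaging time from lysates assayed in cholesterol-rich mixed micelles, where treated and control enzyme have equal substrate. During K-604 treatment, cholesterol builds up in the membranes housing ACAT. Afterward, a fraction of the enzyme can produce a normal-looking oleate signal, on the way to a burst above vehicle. She could therefore claim a lasting effect in cells that are still partly inhibited. Her normalization offers no protection, since total cholesterol can stay flat while this small pool grows.

The repeat should run as follows.

1. Grow triplicates in six-well plates, and give both groups identical washes. Collect an unwashed set, then sets at 15, 30, 60, 90 and 120 minutes.
2. Dissolve each monolayer in 75 µL of 1 M KCl, 2.5% CHAPS, 50 mM Tris and 1 mM EDTA containing protease inhibitors. Determine protein concentration.
3. Combine 10 µL with 100 µL micelles of 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate. Vortex and rest the tubes on ice for five minutes.
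4. Introduce approximately 10 nmol radiolabeled oleoyl-CoA complexed with albumin, and time exactly ten minutes of shaking at 37°C.
5. End the reaction by extracting in chloroform:methanol (2:1) with 50 µg unlabeled cholesteryl oleate. Count the cholesteryl ester after TLC in petroleum ether:diethyl ether:acetic acid (90:10:1).
6. Divide blank-subtracted dpm by (dpm per pmol × minutes × mg protein assayed), and convert to percent of the corresponding vehicle.

She should establish linearity with protein and time, and show that unwashed cells give graded inhibition across doses, as expected because K-604's effect withstands solubilization. An overshoot in micelles would warrant checking cholesterol saturation and the amount of ACAT.

Imaging belongs after this curve levels off near vehicle. That may take around an hour, although astrocytes could differ. Her original counts remain useful as a measure of cellular esterification flux.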